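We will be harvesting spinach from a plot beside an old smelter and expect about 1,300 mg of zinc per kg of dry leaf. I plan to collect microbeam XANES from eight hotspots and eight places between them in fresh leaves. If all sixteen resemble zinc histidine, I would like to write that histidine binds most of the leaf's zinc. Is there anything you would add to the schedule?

Add a bulk spectrum. In spinach like yours, points on and off hotspots can look similar, yet the hotspots can resemble zinc histidine while ground leaf is nearer zinc malate. The points may overlook dilute zinc, though grinding or beamline differences could also be responsible. Sixteen matching spectra therefore won't establish your claim. Measure a broad intact area in the same session, then grind it and remeasure to see whether preparation changes it. Keep the foil calibration and standards identical throughout. Present the sixteen points as local, and write your whole-leaf sentence from the bulk result.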